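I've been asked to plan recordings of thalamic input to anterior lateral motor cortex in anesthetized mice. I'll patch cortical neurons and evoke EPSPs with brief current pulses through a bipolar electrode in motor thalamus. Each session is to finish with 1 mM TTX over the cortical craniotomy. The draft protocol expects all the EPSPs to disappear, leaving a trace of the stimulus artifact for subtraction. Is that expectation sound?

I know of a case where EPSPs outlast this dose in living mouse motor cortex: when opsin-expressing axons are lit at 20 mW right at the recording site. Survival then marks a direct connection and can be used to calibrate a latency cutoff.

My stimulus, though, is an electrode in the thalamus. Its effect reaches cortical terminals only if action potentials travel there, and TTX blocks those as the axons enter the treated tissue. Direct and relayed EPSPs should both go. Their disappearance won't tell me which was which, and I have no reason to add 4-AP, because it can't restore conduction through blocked sodium channels.

So the draft is right. I'll collect baseline sweeps, apply TTX, and wait until current injection no longer produces spikes and the block is complete. If an EPSP lingers, I'll suspect incomplete penetration and allow more time. Then I'll repeat the same stimulus, average the remaining artifact and subtract it from the baseline sweeps as planned.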